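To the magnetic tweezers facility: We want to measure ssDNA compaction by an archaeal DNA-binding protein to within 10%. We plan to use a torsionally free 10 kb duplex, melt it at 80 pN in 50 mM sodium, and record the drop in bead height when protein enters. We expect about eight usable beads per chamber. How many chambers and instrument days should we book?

Reply: The number depends on what each bead reports, and yours will pull on a taut chain that has an idle partner attached. Whenever such a partner is recruited to carry tension, both chains settle at a smaller stretch than one had alone.

If your protein ties the peeled strand to the loaded one, the bead will sink without any compaction. More chambers would merely tighten the error bar around an inflated value. Coupling probably accounts for such shortening with one protein in optical traps. For yours it is only a suspicion, but it should be tested before you pay for replicates.

Book one pilot day. Complete load sharing takes each strand to 40 pN, shortening the tether by about 0.05 nm/nt, or 500 nm on your construct. Refine that figure from a polymer fit to bare ssDNA in your buffer. Bring a second construct, anchored at both ends through one strand, with the other removed by exonuclease. We will compare the two at 80 pN, using binding and washout rates to check occupancy, and then calculate the number of chambers from the size and scatter of the single-strand signal.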